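A wheat leaf picked in February, then frozen and thawed, gives fluorescence readings that predict winter survival better than a freshly cold-hardened leaf's. Possibly its membranes need weeks of natural frost first. However exact the laboratory routine, a specimen arrives already shaped by its surroundings.

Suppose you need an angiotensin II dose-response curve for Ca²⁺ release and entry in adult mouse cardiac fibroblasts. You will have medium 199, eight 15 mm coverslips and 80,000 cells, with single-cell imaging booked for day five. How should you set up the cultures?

Here too, an unspecified growing period precedes the assay and can leave a lasting mark. Our counterpart of the season is density, which we can set at seeding instead of waiting for it. Covering the glass gives about 60 cells/mm². For unknown reasons, that yields myofibroblast-like cells with weak release and little or no entry, so your curves would understate both.

Aim above about 300 cells/mm², even though cells will touch:

1. Pre-plate for 24 hours, trypsinize, and resuspend at 1,000 cells/µL.
2. Pipette 10 µL onto each dry coverslip, no wider than 6 mm.
3. Keep humidified for one to two hours, then add 1–2 mL of medium.
4. Replace serum with 0.01% albumin at least 24 hours before recording.
5. Image the interior of the patch.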